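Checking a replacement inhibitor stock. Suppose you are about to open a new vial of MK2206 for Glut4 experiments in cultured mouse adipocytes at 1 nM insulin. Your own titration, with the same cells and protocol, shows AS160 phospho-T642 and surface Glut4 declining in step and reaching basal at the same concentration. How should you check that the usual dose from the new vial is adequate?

Use the blot. It can lead to overdosing in mouse adipocytes when phosphorylation persists after translocation has stopped. Labs get different results on this, which is why each should compare the readouts, and your comparison shows that they agree.

After 2 hours without serum, give vehicle or your usual dose for 60 minutes, then 30 minutes with or without insulin. Quantify phospho-T642 over total AS160 within the linear range. If the drug brings the stimulated ratio down to basal, put the new stock into use.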